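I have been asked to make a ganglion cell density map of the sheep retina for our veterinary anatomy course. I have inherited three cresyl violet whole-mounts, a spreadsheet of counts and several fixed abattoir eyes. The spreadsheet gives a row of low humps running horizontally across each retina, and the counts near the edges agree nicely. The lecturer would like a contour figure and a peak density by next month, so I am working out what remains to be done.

Before plotting anything, I must check whether that horizontal strip is stained as strongly as the edges. Vitreous left on a retina weakens cresyl violet staining, and it can cling hardest just where a streak runs. In fish with thick vitreous, this may break up the streak and leave a half or a third of the true peak. That link is partly inferred, and I don't know how well it carries over to sheep, so I need to look.

If I find crisp, dark cells spaced well apart, I can believe the dips. If I find washed-out fields, those counts are missing data, and a tighter grid won't rescue them. Agreement at the edges tells me nothing about the middle, and all three slides could share one fault.

If the strip is faint, I'll dissect a spare eye, lift off the vitreous without scraping the cells, recheck the centre and note any remnants. Once I have even staining, I'll count about 200 sites, aim for a coefficient of error below 0.1, and halve the grid around the peak. Separate humps go into the figure only if clean preparations keep showing them.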